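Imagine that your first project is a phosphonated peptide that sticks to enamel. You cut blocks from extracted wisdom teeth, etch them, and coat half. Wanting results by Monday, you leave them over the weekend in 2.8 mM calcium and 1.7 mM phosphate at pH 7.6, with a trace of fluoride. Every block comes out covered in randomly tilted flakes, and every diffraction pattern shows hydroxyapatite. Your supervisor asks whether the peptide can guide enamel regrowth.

The honest answer is that you cannot tell yet. Your bath is so supersaturated that mineral probably forms without help and collects on anything you put in it. Even a capable template can lose that race, and neither the aligned enamel underneath nor a little fluoride is sure to rescue it.

So the big decision is to slow things down. Move to artificial saliva, write down what is in it, and allow about six days. Keep your old buffer only for comparison.

Before spending more teeth, warm each liquid alone at 37 °C for a day. Look for sediment and follow extinction at 405 nm. A climb suggests precipitation in the liquid, and a later drop can mean crystallization, so don't rely on one final reading. If it precipitates, reduce calcium, phosphate or pH and check again. Even half strength may be too much.

Next, run a pilot with uncoated blocks and blocks carrying the unmodified peptide. You want a medium in which these gain very little, because then growth on the test blocks means something. Change it every day, and pull samples around days three and six. Don't borrow your timing from a cuvette, where conversion takes tens of minutes. Repairing a surface takes days.

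What counts as success? Cut across the block and look for aligned crystals running on from the enamel. Your diffraction peaks cannot settle this, since disordered hydroxyapatite gives them too. Then use nanoindentation and calculate hardness recovery as (treated − etched)/(sound − etched). Good repair brings back most of what etching removed.

If everything is jumbled again, question the medium first. If only the coated blocks have a thin ordered layer, give them longer.

The evidence here is narrow and in vitro, and precipitation is an inferred explanation. Inhibitors in artificial saliva might matter too, so let your own controls guide the final conditions.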